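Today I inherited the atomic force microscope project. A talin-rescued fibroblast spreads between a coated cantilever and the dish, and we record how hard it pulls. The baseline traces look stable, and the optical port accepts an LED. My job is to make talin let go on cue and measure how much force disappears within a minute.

A rushed PhoCl experiment could make talin seem unimportant, because tension doesn't guarantee quick release. I'll instead join talin's head and rod through AsLOV2-Zdk2 in null cells, splitting after residue 447. That pair carries talin-scale loads for minutes in darkness. I want V416L, since slow rebinding keeps force from returning between pulses. After confirming dark rescue, I'll pulse at 458 nm, starting near 3 mW/cm². LED timing needs checking, so I'll verify that the tagged halves separate and that a light-insensitive control keeps pulling under identical illumination.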